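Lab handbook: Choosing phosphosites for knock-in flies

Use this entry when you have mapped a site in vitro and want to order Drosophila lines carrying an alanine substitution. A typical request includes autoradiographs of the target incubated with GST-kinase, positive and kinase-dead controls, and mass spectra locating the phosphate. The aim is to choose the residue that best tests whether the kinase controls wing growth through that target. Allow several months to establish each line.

Most people would mutate the most heavily labelled residue. However, a GST fusion can pass both controls while modifying a target that untagged kinase does not, so settle that before ordering flies.

1. Cleave half your enzyme, remove GST and protease, and mock-treat the rest. Sharing a batch excludes differences between purifications.
2. Inspect both on a stained gel, because leftover fusion could sustain the signal. Prepare FLAG-tagged kinase as an independent check.
3. Run all forms on the target and an established substrate together, matching molarity, time and exposure in the linear range. This comparison decides the order.
4. Calculate (target − background)/(established substrate − background) for each form, since this separates altered specificity from lost activity.
5. Proceed if the ratios agree and cleaved enzyme modifies your chosen residue. Hold the order if only target labelling vanishes, because its rationale then depends on the fusion. Remake the enzyme if both signals vanish, since damage is likely.

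How often tags mislead is unknown. Passing this check still leaves the site's role in flies untested.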